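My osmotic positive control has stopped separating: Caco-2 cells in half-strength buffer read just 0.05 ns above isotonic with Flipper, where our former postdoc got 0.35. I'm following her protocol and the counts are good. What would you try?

My first bet is that your Caco-2 cells are more confluent or differentiated than hers, something protocols often leave out. Tight, polarised monolayers can respond much less to an apical osmotic shock, and Flipper may label mainly the brush border. I'd seed sparsely, image after two days, and compare island edges with your usual culture. Keep the focal plane consistent, since apical and lateral membranes can have different lifetimes.

Timing comes next. Cells start regulating their volume within minutes, so you can miss the response while finding a field. Choose the field first, record a baseline, and add an equal volume of prewarmed water on the stage, with probe included if it's in the bath. Mix gently, then image every 20 to 30 seconds for five minutes. An early rise that fades means you've been measuring too late. Give a second dish isotonic buffer as a handling control, and hold the temperature steady because it affects lifetime.

Watch for swelling in that same run. If even sparse cells don't swell, measure the osmolality of the liquid in the dish, which should drop from about 300 to 150 mOsm/kg. Adding half-strength buffer to an equal volume already in the dish only gets you to about 225.

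While the cells grow, run one of her raw files through your analysis, as this is the quickest check of all. If her 0.35 ns shrinks too, the problem is in the fitting. Use two exponentials, select only plasma membrane, and report the same quantity she did, usually the longer lifetime. Keep staining to about 15 minutes at 1 µM and image promptly, because internalised probe gives good counts while diluting the response.

If it's still flat, add 300 mM sucrose to isotonic buffer, which should clearly shorten the lifetime and can serve as your control meanwhile. If that works, thaw cells near her passage number. If that fails too, try a fresh Flipper stock.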